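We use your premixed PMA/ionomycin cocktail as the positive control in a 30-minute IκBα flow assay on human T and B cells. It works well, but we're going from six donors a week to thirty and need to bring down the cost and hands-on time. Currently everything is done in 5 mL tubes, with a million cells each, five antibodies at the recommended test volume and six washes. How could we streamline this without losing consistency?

Move to 96-well V-bottom plates with 250,000 to 500,000 cells per well, and titrate the antibodies in 50 µL. They're probably your biggest cost, and a quarter to half of the test volume often suffices.

Stop stimulation by adding formaldehyde directly to 2% for 10 minutes. If your clones tolerate methanol, spin, permeabilize, wash twice, stain with one master mix and wash once. Cells keep in methanol at −80°C, so you can stain weekly batches. Sensitive markers, often CD19, need staining beforehand with methanol-resistant dyes.

For a smaller saving, try 50 nM PMA alone, since PKC drives IκBα loss in essentially all T and B cells without ionomycin. Keep either stimulus in single-use aliquots, and add stimulus and fixative by multichannel in the same order. Before switching, compare tubes with plates and PMA with the cocktail on six donors, then include a frozen reference donor on every plate to track drift.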